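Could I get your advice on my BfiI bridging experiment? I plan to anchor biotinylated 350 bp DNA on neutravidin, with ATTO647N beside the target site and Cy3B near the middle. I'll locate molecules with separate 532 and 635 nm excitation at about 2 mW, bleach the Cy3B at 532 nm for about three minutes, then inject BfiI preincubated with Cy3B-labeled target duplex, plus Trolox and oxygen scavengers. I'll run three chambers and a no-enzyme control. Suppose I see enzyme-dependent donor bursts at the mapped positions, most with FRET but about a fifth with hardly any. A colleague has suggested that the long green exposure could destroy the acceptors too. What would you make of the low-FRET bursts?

Selective bleaching relies on the dye to be spared absorbing little of the light, receiving little transferred energy and being reasonably photostable. This construct meets those conditions. ATTO647N absorbs at 532 nm at only a few percent of its peak and is unusually resistant to bleaching. Provided the site is well away from the middle, the marker Cy3B is also too distant to excite it by FRET, since even 50 bp spans about 17 nm.

As a rough estimate, an exposure lasting five Cy3B bleaching lifetimes, with the acceptor excited at 3% of the donor's rate and severalfold more resistant per excitation, would destroy about 5% of acceptors or fewer. Explaining every low-FRET burst requires about 20%. The colleague's mechanism could therefore contribute, but probably does not dominate, and the majority of bursts showing FRET already excludes wholesale destruction. Mapping at 635 nm excites the acceptor much more strongly, so that exposure should be brief.

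A separate concern is that BfiI cuts DNA without magnesium. If the enzyme is wild type, cleavage could release the acceptor, depending on its position, and red spots would progressively disappear only when enzyme was present. An active-site mutant removes that possibility.

The likeliest reading is that the low-FRET bursts are mostly real enzyme-mediated binding events with the donor far from the acceptor, plausibly at nonspecific positions along the 350 bp DNA or in another binding geometry. Such events would still colocalise, because the entire molecule is smaller than the optical resolution. They should not be assigned to a distinct synaptic conformation on this evidence alone. Take a 635 nm image after bleaching and another at the end, and retain only positions with a surviving acceptor. A low-FRET burst followed by a high-FRET burst at the same position also rules out permanent acceptor loss for that event.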